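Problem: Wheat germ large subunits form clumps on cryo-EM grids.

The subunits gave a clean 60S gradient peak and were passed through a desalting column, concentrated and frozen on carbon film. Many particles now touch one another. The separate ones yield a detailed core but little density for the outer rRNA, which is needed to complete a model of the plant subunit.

Prepare fresh subunits without removing the sucrose, keeping about 12% in the concentrator and 1.2% at freezing. Skip the column, concentrate to about 2 µM and dilute tenfold into sucrose-free buffer immediately before plunging. Desalting improves contrast but can leave free subunits aggregated and their surfaces disordered, despite carbon support and a good core. Before calling the outer rRNA flexible, compare both preparations at about 6 Å with matched particle counts. Restored density suggests handling damage. These amounts come from limited human 60S work, so screen around them for wheat.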